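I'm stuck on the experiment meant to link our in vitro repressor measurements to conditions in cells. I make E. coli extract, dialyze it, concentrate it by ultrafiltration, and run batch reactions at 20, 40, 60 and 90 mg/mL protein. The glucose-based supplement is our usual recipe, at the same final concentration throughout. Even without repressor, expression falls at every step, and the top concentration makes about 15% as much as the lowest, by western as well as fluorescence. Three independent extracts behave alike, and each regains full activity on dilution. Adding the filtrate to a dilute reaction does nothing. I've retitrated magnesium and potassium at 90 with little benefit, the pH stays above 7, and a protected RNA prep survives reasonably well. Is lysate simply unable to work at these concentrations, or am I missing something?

Lysate can work at these concentrations, and my best bet is that yours needs more NTPs. Their optimum rises with extract concentration, so a recipe tuned for dilute reactions falls short at 90 mg/mL. Faster nucleotide consumption and ATP's ability to keep proteins soluble may both contribute. Recovery on dilution and a harmless filtrate both fit.

First, test 1×, 2× and 3× NTPs at 20 and 90 mg/mL, where 1× is 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP. Extend toward 6× if yield keeps rising, then retune magnesium, since each 1× adds about 3.3 mM of magnesium-binding nucleotide. Expect recovery toward your dilute yield. High NTPs inhibit dilute extract, so optimize 40 and 60 separately, and use matched no-repressor controls throughout.

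If that falls short:

- Energy may be depleted. Glucose needs ATP to enter glycolysis, and the dialyzed extract depends on your supplement for NAD, CoA and phosphate. Try feeding glucose with these, or substituting about 30 mM 3-PGA or creatine phosphate with creatine kinase, then retitrate NTPs.
- Amino acids may run out. Add them back separately.
- Oxygen may limit respiration, so compare a thin, shaken layer with your usual tube.
- Crowding may slow translation. Omit any PEG, which is unnecessary at this concentration.

To distinguish these, compare 20 and 90 mg/mL, sampling ATP and product at 0, 5, 15, 30 and 60 minutes, with acid quenching for ATP. An early ATP collapse indicates energy failure, while an early stop with ATP intact suggests another substrate. Slow synthesis throughout despite good ATP points to crowding or template availability, which added mRNA helps separate.

You can also dialyze the reaction against 10 to 20 volumes of complete supplement across a 10 kDa membrane, checking for volume changes. Retitrate NTPs, as dialysis lowers the requirement. Failing that, measure repression in dilute extract with Ficoll.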